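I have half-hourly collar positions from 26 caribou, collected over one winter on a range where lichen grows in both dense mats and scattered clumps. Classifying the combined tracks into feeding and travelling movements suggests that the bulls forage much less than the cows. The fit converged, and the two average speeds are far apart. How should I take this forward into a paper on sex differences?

Tracks like these arise as animals work dense mats, wander among clumps and walk between sites. A two-state hidden Markov model can count much of the wandering as travel, however cleanly it converges, so bulls that search widely would appear to forage less.

Fit a second pooled model containing focused search, broad search and transit, and map both classifications. Adopt it if only quick, directed walking remains in transit. Then add each caribou's two search shares and retest the sex difference. Broad search could include slow travel, so confirming feeding requires video or accelerometers.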